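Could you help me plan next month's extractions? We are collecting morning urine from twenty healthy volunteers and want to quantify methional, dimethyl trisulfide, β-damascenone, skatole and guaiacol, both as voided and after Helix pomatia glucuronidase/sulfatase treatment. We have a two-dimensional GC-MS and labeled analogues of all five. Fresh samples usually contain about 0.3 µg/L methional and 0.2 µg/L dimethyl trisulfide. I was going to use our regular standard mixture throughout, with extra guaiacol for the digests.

A quick run with that mixture would probably put your treated sulfur compounds and damascenone above calibration, leaving you with extrapolated concentrations. They can rise ten- to thirtyfold despite having no obvious conjugation site.

1. Make separate mixtures for fresh and treated urine. Allow for increases of roughly 11-fold for methional, 16-fold for dimethyl trisulfide, 30-fold for damascenone, threefold for skatole and 600-fold for guaiacol.

2. Calculate each spike in ng as the untreated concentration in µg/L × urine volume in mL, multiplied by that increase for digests. Your 50 mL fresh portions need 15 ng of labeled methional and 10 ng of labeled trisulfide. Your 10 mL treated portions need 33 ng and 32 ng.

3. Digest 10 mL urine with 10 mL acetate buffer at pH 5 and 0.2 mL enzyme (at least 100,000 units/mL) for 15 hours at 37 °C.

4. Add standards after incubation, since earlier addition may change the results for reactive compounds. Stir each portion with dichloromethane for 30 minutes, then isolate by solvent-assisted flavor evaporation.

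5. Calibrate analyte-to-standard ratios from 1:5 to 5:1. The factors come from limited evidence, so pilot several individual urines and move the spikes toward 1:1. People differ enough that you should reserve urine for reruns. Measure the factors afresh if you change the enzyme, incubation, diet or donor population.

6. Recheck coelution in the digests, where new peaks can hide trace odorants.

7. Investigate surprising increases with urine incubated without enzyme, enzyme in buffered water, and a digest containing azide to suppress bacteria.

Describe the extra methional, trisulfide and damascenone as released or formed by treatment. Their precursors are unidentified, so you cannot report the differences as glucuronides.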